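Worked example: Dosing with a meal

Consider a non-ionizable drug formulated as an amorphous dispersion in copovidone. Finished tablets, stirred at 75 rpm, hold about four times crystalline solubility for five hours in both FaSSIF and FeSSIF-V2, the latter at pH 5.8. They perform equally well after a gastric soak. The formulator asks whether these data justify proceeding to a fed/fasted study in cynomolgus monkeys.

A result at pH 5.8 can mislead when the carrier is an enteric polymer such as HPMCAS-HF. The fed monkey intestine may be as acidic as pH 5.0–5.5, where that polymer barely dissolves and trapped drug can crystallize. Such tablets need testing across pH 5–6 to warn of reduced, late absorption.

Copovidone, however, is neutral and dissolves throughout this range, and the drug does not ionize either. Additional pH levels would add little. Accept the standard fed result as evidence of good release, and proceed with the planned study.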